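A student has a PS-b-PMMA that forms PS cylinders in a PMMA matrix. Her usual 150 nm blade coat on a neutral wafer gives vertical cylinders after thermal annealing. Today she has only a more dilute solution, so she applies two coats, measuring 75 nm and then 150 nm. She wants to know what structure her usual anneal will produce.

**Does matching the thickness guarantee vertical cylinders?**

No. Each coat apparently orders before the boundary heals, and that orientation can outlast a long anneal. Layered PS cylinders can end up horizontal.

**What should she base her prediction on?**

She should anneal one 75 nm coat, find its orientation, and consider how two such layers would join. Upright cylinders may fuse end to end, while flat ones may stack.

**How can she check?**

She should compare cross-sections of one-coat and two-coat 150 nm films quenched early and late. Lasting differences suggest kinetic trapping.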